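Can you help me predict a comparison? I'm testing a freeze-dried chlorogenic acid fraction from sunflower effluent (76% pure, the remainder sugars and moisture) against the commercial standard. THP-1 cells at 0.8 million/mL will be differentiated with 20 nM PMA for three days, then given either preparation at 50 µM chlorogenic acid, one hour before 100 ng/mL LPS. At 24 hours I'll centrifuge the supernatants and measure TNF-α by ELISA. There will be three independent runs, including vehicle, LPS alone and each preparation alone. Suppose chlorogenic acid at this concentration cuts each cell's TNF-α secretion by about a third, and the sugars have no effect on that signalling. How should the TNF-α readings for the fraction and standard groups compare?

If this comparison misled me despite clean controls, I would first suspect cell loss, because a supernatant ELISA cannot distinguish fewer cells from less secretion per cell. To mimic the stated effect, though, treatment would have to remove about a third of the cells early, since much of the TNF-α is released within hours. Chlorogenic acid at 50 µM is generally well tolerated by these cells. That dose is about 18 µg/mL, so the fraction adds only about 6 µg/mL of sugars and water, which is negligible beside the medium's glucose. I don't find substantial killing likely, though a viability reading would document that.

I also wonder about endotoxin from the effluent, but traces would add little to 100 ng/mL LPS, and a meaningful amount should show in the fraction-alone wells. Purity creates no dose gap, because both preparations are matched on chlorogenic acid, which means about 23 µg/mL of the fraction.

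I therefore expect the fraction and standard to give about the same TNF-α reading, each roughly two-thirds of LPS alone, with vehicle and preparation-only wells near baseline. I would read that as the fraction matching the standard's suppression of secretion.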